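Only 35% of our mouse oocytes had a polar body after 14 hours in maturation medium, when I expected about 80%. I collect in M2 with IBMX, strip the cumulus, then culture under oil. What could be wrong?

My first suspect is IBMX carryover, since even a little can delay or prevent meiotic resumption. Wash the oocytes through five or six 100 µL drops of inhibitor-free medium with a fresh pipette, transferring as little as possible, and culture them in a separate dish from any IBMX drops.

The quickest way to narrow it down is to look at the ones that failed. If they still have a germinal vesicle, suspect carryover or immature oocytes. If it has gone, they're delayed or stuck in meiosis I, which points more toward culture conditions. Next time, score two hours after washout, when at least 80% should have undergone germinal vesicle breakdown, then count polar bodies at 14 and 16 to 18 hours, since yours may just be late.

Oocyte selection is the next possibility. Small, incompletely grown oocytes often stay arrested or stall at metaphase I. Keep only fully grown ones, about 75 to 80 µm excluding the zona, that came with intact cumulus. Priming three to four week old females with 5 IU PMSG 44 to 48 hours beforehand helps. Strip gently with a pipette just wider than the oocyte, and keep handling brief and at 37 °C.

Then check the culture itself. Use a bicarbonate medium such as M16 or MEM alpha with about 3 mg/mL BSA, and equilibrate the drops under oil in 5% CO2 for at least four hours. M2 is meant for handling in air. Verify the incubator's temperature and CO2 independently, and try a fresh lot of embryo-tested oil, particularly if you see dark or degenerating oocytes.

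For the next run, collect one group without IBMX and compare it with a thoroughly washed group, using 25 to 30 oocytes each. If only the IBMX group does badly, improve the washout or switch to 2.5 µM milrinone. If both do, replace the medium and oil and include some cumulus-enclosed oocytes. Stain the failures for DNA and tubulin too, because polar bodies can degenerate and leave metaphase II eggs looking immature.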